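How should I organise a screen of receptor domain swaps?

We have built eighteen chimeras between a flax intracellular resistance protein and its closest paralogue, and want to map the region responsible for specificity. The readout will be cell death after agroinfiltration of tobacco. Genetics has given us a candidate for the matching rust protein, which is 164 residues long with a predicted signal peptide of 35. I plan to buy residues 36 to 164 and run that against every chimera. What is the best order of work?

A predicted cleavage site is an estimate, and one that lies beyond about residue 30 may fall inside the part of the protein needed for stability or recognition. Four residues can separate a strong response from none. Your proposed insert could therefore make all eighteen chimeras look inactive. Switching to full length alone is also risky, because some effectors work only once the signal peptide is gone. Establish a working effector construct before you map anything.

1. Buy the entire spliced coding sequence, from native start to stop. This matters most, because every shorter version is then one PCR away.

2. Run at least two predictors, such as SignalP and PrediSi. Disagreement is a warning, although a length of 35 justifies caution even if they agree.

3. Clone the full-length gene and deletions of 20, 25, 30 and 35 residues, plus any other predicted boundary. To remove k residues, place a start codon before coding nucleotide 3k + 1 and continue through the native stop. Your deletions begin at nucleotides 61, 76, 91 and 106. If money is short, make full length and a deletion of 20 to 26 residues first.

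4. Put them all in one vector. Infiltrate each with and without the parental resistance gene, beside a pair known to cause cell death.

5. Choose a version that gives strong, repeatable necrosis dependent on that gene, and use it throughout the chimera screen. If full length beats the 35-residue deletion, suspect that the deletion went too far.

6. If nothing responds, try resistant and susceptible flax before abandoning the candidate, since tobacco can miss weak recognition.

These lengths are starting points drawn from very few effectors, and how often either failure occurs is unknown. Your panel will show which forms work for your protein, though it will not establish where the fungus cleaves it.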